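A few micrometres of focus decide whether a laser pins a fly embryo's cells lastingly to the membrane around them. Aimed just below the boundary, it makes an anchor that holds at first and then yields as the tissue pulls, probably because the bond is weaker. I take from this reading that an unloaded attachment tells me little.

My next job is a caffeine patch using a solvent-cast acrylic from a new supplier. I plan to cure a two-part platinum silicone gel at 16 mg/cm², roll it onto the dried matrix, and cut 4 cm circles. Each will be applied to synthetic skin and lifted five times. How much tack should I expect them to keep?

Again I have a bond that looks finished before anything has pulled on it. The rolled joint is my anchor, and each lift is the moving tissue. If gel stays on the synthetic skin, later readings will partly describe bare acrylic, and I'll misread them as changing silicone tack. Laminated gel can detach from DURO-TAK 87-2852, probably because it sets before it can wet the surface. With my acrylic that's only a suspicion, and I can't predict a number.

I have no focus to adjust, but I can choose where the gel sets. I'll dry the matrix to under 1% solvent, spread liquid silicone straight onto it, and try 20 minutes at 80 °C. I'll stay at 16 mg/cm², as 10 leaves no margin. Before measuring tack, I'll confirm cure and caffeine content, then peel these beside laminated samples and look for gel left behind.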